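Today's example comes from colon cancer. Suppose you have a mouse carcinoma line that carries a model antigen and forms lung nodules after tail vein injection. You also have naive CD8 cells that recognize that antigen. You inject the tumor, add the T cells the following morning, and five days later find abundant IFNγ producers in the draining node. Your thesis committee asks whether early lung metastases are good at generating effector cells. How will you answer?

You cannot answer yet, because you have measured the response to an injection. Many injected cells die, and their remains probably stimulate antigen-presenting cells. In lung melanoma, good priming fades within about a week. Small nodules still provide enough antigen to activate T cells, but few of those cells go on to make IFNγ. The node can be tumor-free, and the tumor need not be growing.

So first, and most important, spread out your transfers. Keep the next-morning group as a positive control, then add established tumors before invasion, tumors after invasion, and unchallenged mice. Use identical intervals from transfer to harvest. With only the earliest and latest groups, you could never separate invasion from time since injection.

Second, include a stable line that stays out of nodes, because an aggressive one can arrive mid-assay.

Third, map invasion on both transfer and harvest days. Run qPCR for a tumor-specific transcript against a housekeeping gene, with unchallenged nodes setting the threshold. Spike in 1 to 1,000 tumor cells to learn your sensitivity, aiming for roughly ten per million. Confirm by outgrowth or fluorescent labeling.

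Fourth, ask two separate questions. Did the cells see antigen? Stain CD69 at 24 hours, before it fades. Did they become effectors? In parallel animals at five days, restimulate with peptide for five hours and stain for intracellular IFNγ.

Fifth, put the answers together. If both stay at baseline, suspect ignorance. If CD69 rises normally but IFNγ stays low, suspect incomplete differentiation. Confirm division by dye dilution, and check IL-4, IL-5, IL-9, IL-10 and IL-17 for another fate. A defect in persistently clean nodes does not require invasion.

Will your carcinoma behave this way? You must test it, because the melanoma evidence is narrow and laboratories disagree. Even the cause is open: dendritic cells may lack activation, or suppressive factors may drain from the tumor.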